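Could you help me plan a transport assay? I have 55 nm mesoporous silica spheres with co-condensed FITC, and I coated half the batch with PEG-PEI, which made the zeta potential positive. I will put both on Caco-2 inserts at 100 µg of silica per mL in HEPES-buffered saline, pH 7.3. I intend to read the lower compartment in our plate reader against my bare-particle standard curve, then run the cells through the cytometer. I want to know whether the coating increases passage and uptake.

Your bare-particle curve could badly underestimate the coated particles. Adsorbed PEG-PEI can make this material roughly 5 to 20 times dimmer in neutral buffer, and for spheres your size I would plan for 20-fold. A positive surface might suggest a higher local pH and brighter fluorescein, but zeta potential does not report what the embedded dye experiences. PEI may trap protons around it, although amine quenching and dye loss are also possible. The evidence for that range is thin, so measure your own batch.

1. Take the bare control through the same incubation and washes as the coated particles. Save the supernatants and check them for lost dye.
2. Read both formulations at equal silica concentration, using one gain that covers both. Calculate R = (coated − blank)/(bare − blank).
3. Make a separate standard series from each dosing suspension, in your transport medium, and include medium blanks.
4. Bring samples, standards and blanks to 1 M NaOH and rock them overnight. This dissolves the silica and releases the dye into the same alkaline environment. Together with the separate standards, this is the change that matters most.
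5. Read everything at about 490 nm excitation and 520 nm emission. Calculate concentration as (signal − blank)/slope, using that formulation's own slope.
6. Measure R again after digestion. Movement towards 1 points to an effect of the dye's surroundings, whereas a persistent gap suggests dye loss.

Interpret a small signal below the monolayer cautiously. Digestion measures all the dye, so leaked label will count along with intact particles.

Finally, do not turn the cytometer intensities into an uptake ratio, even after dividing by R, because pH inside cells alters brightness again. If the dimmer formulation gives brighter cells, that supports greater uptake only qualitatively. Confirm it with a pH-insensitive label or a label-free method.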